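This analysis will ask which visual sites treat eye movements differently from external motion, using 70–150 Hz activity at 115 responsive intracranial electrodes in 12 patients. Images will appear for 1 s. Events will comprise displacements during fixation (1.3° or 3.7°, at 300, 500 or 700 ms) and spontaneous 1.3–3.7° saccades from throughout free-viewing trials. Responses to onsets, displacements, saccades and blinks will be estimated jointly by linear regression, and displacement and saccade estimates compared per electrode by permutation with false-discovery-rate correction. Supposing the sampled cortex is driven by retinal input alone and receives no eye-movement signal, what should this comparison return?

The comparison should return few or no significant electrodes. Cortex driven only by the retina should respond similarly to image shifts of similar size, whether the eye or the picture moved, and false-discovery-rate correction should keep chance findings rare across the 115 sites.

Saccades will span more of the trial than displacements, which could matter because the onset response decays and the cortex adapts. However, the joint regression separates the overlapping onset response from each later event. What remains is any change in responsiveness over time, and a substantial bias would require the two event types to be concentrated at different stages. Displacements centre on 500 ms, and saccades should centre roughly there too, since few occur during the first 150–200 ms, when the onset transient is strongest. Earlier and later saccades should partly offset each other, leaving a small residual difference.

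We will therefore read similar responses as consistent with retinal drive, and a robust displacement response with a much weaker saccade response as evidence that a site distinguishes self-generated from external motion.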